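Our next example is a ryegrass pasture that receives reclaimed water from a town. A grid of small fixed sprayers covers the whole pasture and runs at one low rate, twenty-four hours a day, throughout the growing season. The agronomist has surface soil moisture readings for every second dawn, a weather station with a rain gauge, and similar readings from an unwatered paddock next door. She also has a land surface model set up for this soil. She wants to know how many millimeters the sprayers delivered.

Apply each candidate amount at a constant rate, and let the readings choose among the amounts.

That choice causes trouble when the real water arrives in bursts. Bursts can keep modeled soil wetter on average than the same water spread evenly, probably because less evaporates. Since 0.01 cm³/cm³ can be worth 20% or more of the irrigation, a constant-rate fit to a field watered each morning can run about half too high. But her sprayers never stop, so a constant rate is her actual schedule.

First, run the model with several totals and calculate S = Δmoisture/Δirrigation at the reading times. Any moisture offset divided by S gives the approximate irrigation error. Her actual and assumed schedules agree, so timing contributes no offset.

Second, give every ensemble member, or particle, that round-the-clock schedule.

Third, look for an offset between model and readings in the unwatered paddock. Do not rescale the pasture readings to an unirrigated model's climatology, because you would erase the signal you want.

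Fourth, draw about 100 amounts per window. A range reaching much further above the truth than below it turns noise into an overestimate, especially in rainy weather.

Fifth, begin with windows of 16–24 days. Under about 10 days, starting moisture tends to control the fit.

Sixth, weight each particle by exp(−Σ(observed − simulated)²/(2σ²)), summing over the window, with σ the standard deviation of observation error. Normalize the weights, take the weighted mean water input, and subtract measured rain. Resample the states for the next window, and add up the windows for the season.

Finally, recover known totals from simulated readings, using matched and mismatched schedules, and settle your window length. Judge by seasonal bias, since excellent weekly correlation can hide a wrong total. Labs disagree about the timing effect, so use these runs to see how your own model behaves.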